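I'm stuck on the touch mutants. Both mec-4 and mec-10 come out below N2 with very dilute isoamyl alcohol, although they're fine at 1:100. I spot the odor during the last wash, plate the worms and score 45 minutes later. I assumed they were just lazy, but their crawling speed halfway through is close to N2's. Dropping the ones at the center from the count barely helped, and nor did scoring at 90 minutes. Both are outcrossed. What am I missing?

My best bet is that the mutants start late and miss the odor. Washing makes mec-4 worms clump for about 15 minutes, and mec-10 may do the same. Meanwhile your dilute isoamyl alcohol is fading, so they crawl normally later but have little gradient left to follow. Neither dropping the center worms nor scoring later would fix that, whereas 1:100 leaves enough odor for latecomers.

To check, film the first 15 minutes for clumps and departures from the origin, since the delay may vary by allele. In the same session, run all three strains on your usual schedule and a delayed one, using three or four plates each. For the delay, plate without odor or azide, wick away the buffer and wait 15 minutes, or longer for all strains if clumps remain. Spot odor and solvent, then add azide 5 minutes later so it doesn't trap worms before there is a gradient. Score at a fixed time beyond 2 hours as (odor minus control) divided by (odor plus control).

- If timing is the cause, the mutants will leave later, and the delay should shrink the gap. Keep that schedule for every strain.
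- If they leave on time, handling may be affecting the strains differently. Match their time off food, wash by settling, and rotate the strain order, especially if N2 usually goes first. Use synchronized young adults from uncrowded plates, since weak odors expose small differences in condition.
- If the gap survives both changes, it may be a real difference in sensing or steering. Track whether they suppress turns when heading up the gradient, and try dilute benzaldehyde and diacetyl to compare AWC with AWA responses.

I'd be slow to conclude that they smell less well, because losing touch can enhance responses to dilute AWC odors. If the deficit holds, test rescue in the touch neurons and image AWC during odor removal, which takes locomotion out of the question. Check your alleles too, since dominant mec-4 alleles such as e1611 kill the touch cells and won't be rescued by a wild-type copy.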